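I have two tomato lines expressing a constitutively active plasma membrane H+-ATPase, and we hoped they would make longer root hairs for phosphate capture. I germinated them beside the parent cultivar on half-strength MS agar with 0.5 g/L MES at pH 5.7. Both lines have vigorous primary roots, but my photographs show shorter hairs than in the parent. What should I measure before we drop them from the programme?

Keep the lines until you have compared them at two buffer strengths. Activated pumps can overwhelm 0.5 g/L MES, and acidic medium shortens hairs. Your plates could therefore rank the lines backwards, however many hairs you count.

1. Pour your present medium alongside one containing 10 mM MES, which is 1.95 g/L anhydrous, including any in the salt mix. Adjust both to pH 5.7 with KOH, and consider equalising potassium.
2. Grow all three lines on both, and photograph them at the same age.
3. Measure a few hundred hairs per group, using seedlings or plates as replicates.
4. Subtract the parent's mean from each line's mean on each medium, and test the genotype-by-buffer interaction.

If the deficit vanishes or becomes an advantage at 10 mM, the roots were probably shortening their own hairs by acidifying the agar.

This reasoning comes from Arabidopsis, and 10 mM is only a working concentration, so check that your parent cultivar grows normally on it. Phosphate capture in soil will need its own test.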